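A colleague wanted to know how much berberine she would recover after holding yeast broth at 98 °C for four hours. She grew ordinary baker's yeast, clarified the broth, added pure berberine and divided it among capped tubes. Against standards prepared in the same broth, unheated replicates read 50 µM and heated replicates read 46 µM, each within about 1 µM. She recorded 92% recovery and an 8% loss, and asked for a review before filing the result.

A hasty review might call the missing 4 µM unfinished product and send her back for 36 hours of heating, which would misread this experiment. That advice belongs to broth in which canadine or tetrahydropalmatine is being oxidized by heat. There the substrate disappears early, intermediates probably accumulate, and product can grow about fourfold after the fourth hour. One then waits for a plateau and subtracts the starting product before quoting a yield.

Her tubes held pure berberine in broth from ordinary baker's yeast, which makes no canadine. The compound was fully oxidized from the outset, so there was no precursor to feed a slowly converting pool.

The usual calculation therefore applies. Recovery is the heated concentration divided by the unheated concentration, giving 46/50, or 92%. The difference exceeds her replicate scatter, and the unheated tubes provide the right baseline. She can file the 8% as loss under this four-hour treatment, along with the replicate values. These measurements do not distinguish breakdown from adsorption, but her question does not require that distinction.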